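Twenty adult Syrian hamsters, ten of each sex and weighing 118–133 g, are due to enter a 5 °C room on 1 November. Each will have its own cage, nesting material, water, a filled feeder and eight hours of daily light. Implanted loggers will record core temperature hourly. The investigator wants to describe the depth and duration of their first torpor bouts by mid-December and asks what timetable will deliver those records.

A logger records torpor only once the animal opts to hibernate, and plentiful food postpones that for roughly three months. Repeated bouts also require rewarming capacity, which apparently takes weeks of cold to build. Preparation must therefore precede shortage, giving onset ≈ 21 acclimation days + 10 rationed days.

With approval and daily welfare checks, remove hoards on 22 November and feed animals weighing 115–135 g just 10 g, then 5 g the following day, then 3 g daily. Expect torpor around 2 December. Pilot this timing, which comes from one laboratory.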